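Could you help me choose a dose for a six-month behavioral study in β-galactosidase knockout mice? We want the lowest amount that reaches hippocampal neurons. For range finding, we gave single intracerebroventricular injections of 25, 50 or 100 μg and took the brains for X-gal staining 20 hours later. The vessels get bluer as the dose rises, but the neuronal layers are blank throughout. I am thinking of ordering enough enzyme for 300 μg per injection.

An X-gal section records where active enzyme had accumulated when the brain was collected. After a ventricular injection, enzyme spreads quickly, but staining stays mainly around vessels for the first day. Hippocampal neurons can take about two days to become positive. Your 20-hour sections therefore cannot distinguish an inadequate dose from an adequate one sampled too soon, and they do not justify tripling it.

Hold the order and repeat the same doses with collection at 48 hours. If you can spare mice, add a group at 72 to 96 hours, because the timing is only loosely established and lower doses may take longer to become visible. Grade CA3 and the other neuronal layers independently of vessels, using untreated knockouts as the baseline and wild types as the anatomical reference. Wherever only vessels stain, look later before rejecting that dose.

Take forward the lowest dose that consistently stains neurons, then confirm it under your long-term regimen. The single-dose delay need not apply once mice carry enzyme from earlier injections.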